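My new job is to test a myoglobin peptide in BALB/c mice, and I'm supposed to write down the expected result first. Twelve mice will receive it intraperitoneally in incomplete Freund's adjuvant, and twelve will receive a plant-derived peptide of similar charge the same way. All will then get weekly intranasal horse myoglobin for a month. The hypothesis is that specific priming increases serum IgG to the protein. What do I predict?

I was about to write "test higher than control", but both sides of that comparison will have been given something. A prediction is useful only if it would fail when the hypothesis is wrong, and a comparator with activity of its own can make it come true regardless.

Suppose the myoglobin peptide triples the titer and the plant peptide does nothing. Now suppose the myoglobin peptide does nothing and the plant peptide cuts the titer to a third. I'd see the same gap, and in the second case I'd go hunting for the mechanism of an enhancement that doesn't exist.

The second case is realistic. With these routes and this adjuvant, an unrelated peptide can take about half a log off the later IgG response, even if it resembles neither antigen nor host and elicits nothing detectable after priming. Support for this is narrow, so I can't assume that ours will, or subtract a fixed amount.

I need twelve more mice, primed concurrently with adjuvant alone and given the same myoglobin course. Then I can state the prediction properly, in terms of log10 titers and Tukey intervals. If the hypothesis holds, the myoglobin-peptide group should lie above both others. If only the control is acting, the myoglobin-peptide group should lie near adjuvant alone, with the plant-peptide group beneath them, and I'll report that as suppression by the control.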